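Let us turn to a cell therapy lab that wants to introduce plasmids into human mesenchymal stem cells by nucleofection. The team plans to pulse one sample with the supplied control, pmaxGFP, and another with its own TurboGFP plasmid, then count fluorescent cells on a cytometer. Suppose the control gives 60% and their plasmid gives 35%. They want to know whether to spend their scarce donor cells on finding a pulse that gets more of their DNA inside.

Notice that those two samples make different green proteins. In mouse mesenchymal stem cells and some mammalian lines, transiently transfected with polymer or lipid reagents, TurboGFP gives dimmer cells and fewer positives than the kit GFP, even with the backbone held constant. For human stem cells under nucleofection the question is unsettled, so assume neither that the proteins read alike nor that the same gap applies.

Why should a protein affect a head count? The cytometer counts only cells brighter than an autofluorescence cutoff. A cell can receive DNA, express it faintly, and still be called negative. These two percentages therefore cannot establish that less DNA got in.

The remedy is to give both plasmids the identical reporter insert. Copy the kit's GFP insert into the lab's backbone, and deliver that construct, pmaxGFP and a nonfluorescent plasmid with the same pulse. Two days later, gate on intact cells, set the cutoff on the nonfluorescent sample, and compare both the percentage and the mean brightness of positives. That is where this team should spend its next vial of cells, with the pulse settings unchanged.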